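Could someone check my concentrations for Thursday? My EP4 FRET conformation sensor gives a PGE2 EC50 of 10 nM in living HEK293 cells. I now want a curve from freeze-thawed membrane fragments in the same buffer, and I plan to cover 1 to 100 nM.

Centring on the cellular EC50 is customary, but it may miss your plateau. Prostanoid receptors often lose affinity when cells are broken, even with an unamplified sensor in matched buffer. Plan for an EC50 10 to 30 times higher, around 100 to 300 nM. Your top dose might then give only a quarter to half of the maximum.

Use eight half-log points from 3 nM to 10 µM, and confirm saturation before normalizing. Findings differ between laboratories, so run intact cells alongside and measure your own shift.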